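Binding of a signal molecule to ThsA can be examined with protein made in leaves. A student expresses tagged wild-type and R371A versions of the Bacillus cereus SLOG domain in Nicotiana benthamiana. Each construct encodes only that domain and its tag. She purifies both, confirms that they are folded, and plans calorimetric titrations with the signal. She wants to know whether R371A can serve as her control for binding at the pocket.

Pocket substitutions need caution when the SLOG domain is attached to a working NADase. The domain appears to restrain the enzyme, so damaging it can drain NAD+ and kill leaves without added signal. These constructs contain no NADase domain, so there is no activity to release. Use R371A as planned. Titrate both proteins at matched concentrations in the same buffer, subtract the heat of injecting signal into buffer alone, and compare the curves. Binding that weakens or disappears in the mutant supports recognition at that pocket.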